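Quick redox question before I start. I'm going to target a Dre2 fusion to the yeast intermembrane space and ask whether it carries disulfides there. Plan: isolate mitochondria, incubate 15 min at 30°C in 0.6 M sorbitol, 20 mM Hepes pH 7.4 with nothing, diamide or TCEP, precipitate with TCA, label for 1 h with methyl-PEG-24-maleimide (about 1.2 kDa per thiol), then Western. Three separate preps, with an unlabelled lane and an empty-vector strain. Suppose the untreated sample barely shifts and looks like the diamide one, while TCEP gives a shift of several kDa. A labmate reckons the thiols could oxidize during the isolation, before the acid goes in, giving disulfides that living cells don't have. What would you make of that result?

I'll start with what the lanes measure. TCA preserves the thiol state at the moment it is added, and it also strips iron-sulfur clusters, freeing their ligands for labelling. Cluster binding therefore wouldn't readily explain the missing shift. A protein that labels only after TCEP, and otherwise resembles the diamide sample, has reversibly oxidized cysteines, most likely disulfides.

But when did they form? Before the acid arrives, the protein goes through spheroplasting, homogenization, several spins and another 15 minutes at 30°C, adding up to hours in aerated buffers. In living cells, the intermembrane space exchanges glutathione with the cytosol through porins, which helps keep its thiols reduced. During isolation, that supply is lost and the local glutathione washes out, while oxygen, Mia40 and Erv1 remain.

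Could that oxidize nearly the whole population? For an isolated, buried cysteine I'd doubt it. Dre2, however, has closely spaced cysteines in flexible motifs that normally bind labile iron-sulfur clusters. In the intermembrane space they may never receive clusters, or may lose them during handling, leaving neighbouring thiols well placed to pair. Near-complete oxidation over hours is quite plausible. Three preps would simply reproduce it, and none of the planned controls reveals when it happened.

So I think your labmate's objection holds. I'd conclude that the fusion is oxidized in isolated mitochondria, and it could well be reduced in living cells. To settle that, I'd add TCA directly to growing cultures, break the cells in acid, and label under denaturing conditions, alongside unlabelled and TCEP-reduced samples. I'd detect the fusion specifically, so cytosolic Dre2 doesn't confuse things, and use Tim10 as a control for genuine disulfides. If the directly quenched fusion shifts as far as the reduced sample, the disulfides arose during preparation. If it still needs TCEP to shift, they exist in vivo.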